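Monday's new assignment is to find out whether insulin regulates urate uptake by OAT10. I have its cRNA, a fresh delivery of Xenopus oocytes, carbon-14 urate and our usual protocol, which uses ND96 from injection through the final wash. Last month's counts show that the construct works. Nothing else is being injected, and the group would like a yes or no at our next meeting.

What has to work for a “no” to mean anything? Insulin must act through the receptor these oocytes already carry, and just 2 mM external K⁺ can keep that response nearly invisible. Our routine protocol could give me the same false negative every time.

So I'll make ND96 with no KCl and 98 mM NaCl. The oocytes can express in the regular solution, but I'll rinse them into the new one for half an hour of insulin and keep it for an hour of tracer uptake at 25°C. I'll span 50 nM to 1 μM and check linearity. A matching set stays in regular ND96, and each set gets no-insulin and water-injected groups.

OAT4 can be my nonresponder, with both exchangers preloaded with counter-anions. I'll also save lysates for phospho-Akt.

Because the swap may move basal transport, I want both S/B and S − B, where S and B are stimulated and basal counts after background subtraction. A “yes” will mean that urate uptake can respond under these unphysiological conditions. It won't cover nicotinate.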